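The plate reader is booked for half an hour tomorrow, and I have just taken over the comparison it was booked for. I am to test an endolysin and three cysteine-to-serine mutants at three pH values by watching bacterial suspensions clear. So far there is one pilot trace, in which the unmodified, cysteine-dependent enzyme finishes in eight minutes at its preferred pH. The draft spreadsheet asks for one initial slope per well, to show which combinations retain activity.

What does that pilot tell me about my slowest well? It tells me very little. Mutation and poor buffer can each lengthen the flat opening of an S-shaped lysis curve, sometimes past an hour, while eventual killing stays close to normal. An initial slope would measure only the waiting period.

First, and above all, I must change the booking. I need a minimum of three hours, with room to continue until the curves settle. That duration comes from narrow evidence, and some endolysins need far less, but only seeing my slowest combination finish would justify cutting it.

Next comes the plate. I want suspensions at roughly OD 0.6 and matched enzyme concentrations, because dilution alone lengthens lag. Cells without enzyme will run at every pH. A duplicate set gets 10 mM dithiothreitol, though I mustn't treat improvement as proof of oxidation: even previously reduced enzyme can respond to reductant in the well. I'll program one reading a minute and a short shake every five, sampling more densely early on if the fastest fall is poorly covered.

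At around one hour and again at three, I'll plate for survivors beside untreated cells of the same age. A delayed mutant should catch up between those samples, which neither sample could reveal alone.

Then the spreadsheet needs rebuilding. I'll correct each trace for its control's decline and fit OD(t) = A2 + (A1 − A2)/[1 + exp((t − t0)/τ)]. A1 is the starting plateau, A2 the final one, t0 the halfway time and τ the width. Beside the wild-type values, I'll enter maximal rate as (A1 − A2)/(4τ) and, separately, lag as t0 − 2τ.

Finally, there are the exceptions. Where clearing begins at once, I'll take the steepest slope directly and mark the lag unresolved. Incomplete curves need longer runs before fitting. Unchanged wells show only that nothing lysed at that dose in that time. Any difference in final OD gets checked in the uncorrected data, in case my correction produced it.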